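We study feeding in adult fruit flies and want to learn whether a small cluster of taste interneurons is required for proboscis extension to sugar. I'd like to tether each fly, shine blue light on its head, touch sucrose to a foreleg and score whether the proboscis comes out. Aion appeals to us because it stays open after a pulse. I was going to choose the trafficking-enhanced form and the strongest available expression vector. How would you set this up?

Begin with 5×UAS, and test each fly with sucrose before activating the opsin. In larval A08n interneurons, enhanced Aion at 20×UAS impairs nociceptive behaviour before the activating light, whereas 5×UAS is enough for inhibition after it. That rests on one readout in one pair of cells. Whether adult taste circuits behave similarly is unsettled, so measure your baseline. With only a post-light test, you could mistake an already unresponsive fly for an acutely silenced one.

Insert Aion-ts-mScarlet-ER at attP2 using pUAST-AttB. Keep the flies in darkness on food with all-trans-retinal and tether them under dim red light. Prepare controls lacking only Aion, with the same rearing and starvation.

Score extension blind before activation, after 460 nm light and after a 595 nm reset, with 30 s dark intervals. The larval starting settings are 0.08 mW/cm² for 30 s to activate and 7 mW/cm² to reset, which you may need to adjust for adult cuticle.

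Look for equal extension rates in the two genotypes on the first test. Proceed with the 5×UAS line when they match, and try lower expression first if the Aion flies lag.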